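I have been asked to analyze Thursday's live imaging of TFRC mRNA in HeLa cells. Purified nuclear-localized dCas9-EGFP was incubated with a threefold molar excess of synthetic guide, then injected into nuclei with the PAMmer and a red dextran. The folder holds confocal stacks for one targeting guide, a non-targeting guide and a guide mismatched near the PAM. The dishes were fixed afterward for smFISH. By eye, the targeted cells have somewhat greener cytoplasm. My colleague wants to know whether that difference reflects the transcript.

Before trusting a modest signal from one guide, I should ask whether the protein was loaded. That becomes a problem when cells make dCas9 continuously from CMV and guide from a single U6 cassette. Protein can outrun guide, settle in nucleoli and spill into the cytoplasm. The remedy there is three to six cassettes and, ideally, inducible dCas9.

Here the complex was assembled in a tube with guide in excess, and the cells make no further dCas9. There is no imbalance between promoters to correct and nothing to reclone. I can do the ordinary analysis.

1. I will select healthy injected cells by their dextran, without looking at green intensity, aiming for about 100 per condition if the stacks allow.
2. I will confirm that acquisition settings and time since injection match across conditions, and exclude saturated images.
3. I will outline each nucleus and its cytoplasm, and take background from a cell-free area.
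4. For each cell I will calculate (cytoplasmic mean − background)/(nuclear mean − background). Using a ratio helps with variation in the amount injected.
5. I will compare the distributions, keeping track of dishes as replicates. Binding should put the TFRC guide above the non-targeting one, and the PAM-proximal mismatch should pull the ratio down.
6. I will check whether EGFP in the fixed cells colocalizes with TFRC smFISH, because leaving the nucleus does not establish what the protein is attached to.
7. I will compare smFISH counts between groups and request a transferrin receptor stain, to see whether labeling changes the RNA or its protein.

If those checks agree, I will report the extra cytoplasmic fluorescence as labeled TFRC mRNA. If the groups turn out to be indistinguishable, I will say so and look at the usual suspects, starting with the target site and the PAMmer.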